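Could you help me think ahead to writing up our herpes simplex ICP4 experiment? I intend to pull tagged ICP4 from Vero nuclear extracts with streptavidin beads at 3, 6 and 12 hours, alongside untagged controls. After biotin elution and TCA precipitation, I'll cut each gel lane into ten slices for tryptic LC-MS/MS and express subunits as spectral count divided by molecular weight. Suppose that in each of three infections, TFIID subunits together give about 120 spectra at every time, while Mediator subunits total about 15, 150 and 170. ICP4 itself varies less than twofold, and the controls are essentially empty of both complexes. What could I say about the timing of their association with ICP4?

Let's follow an ICP4 molecule from the nucleus to the spectrometer. It is extracted with its partners, waits on the beads, is washed and leaves with biotin. Until then it can lose or gain partners, so we are measuring associations that survive purification. Could handling create the time course? It would have to strip Mediator selectively from the three-hour samples in all three infections, or add it only later. With identical processing and steady TFIID recovery, a change in the infected cells is much likelier. The empty controls also argue against either complex simply sticking to the beads.

After precipitation and digestion, our molecule becomes peptides competing for instrument time, so we should size up sampling noise. As a rough counting estimate, 15 spectra carry an uncertainty of four, and 150 about twelve. Real scatter will be somewhat larger, but nowhere near enough to produce a repeated tenfold jump. Even allowing a full twofold difference in ICP4 recovery leaves about fivefold. Dividing by molecular weight doesn't alter any subunit's ratio across time. The difference between 150 and 170, however, is within noise.

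We can therefore write that TFIID copurifies with ICP4 by three hours and remains at broadly similar levels through twelve, whereas Mediator association is low at three hours, rises markedly by six and is sustained at twelve. We should show counts normalized to ICP4, treat the fold change as approximate and avoid calling Mediator absent early. This timing holds without implying direct contact or that one ICP4 molecule carries both complexes.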